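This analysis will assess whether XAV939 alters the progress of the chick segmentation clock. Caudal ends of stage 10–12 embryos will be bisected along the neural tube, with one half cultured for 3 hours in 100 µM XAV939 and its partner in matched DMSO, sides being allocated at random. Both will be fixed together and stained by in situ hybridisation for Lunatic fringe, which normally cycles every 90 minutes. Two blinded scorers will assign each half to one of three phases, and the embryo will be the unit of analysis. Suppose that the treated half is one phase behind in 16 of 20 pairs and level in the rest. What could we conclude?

The segmentation clock runs autonomously in the presomitic mesoderm, and the two sides of an embryo normally stay in step for several hours after separation. Each control half therefore shows where its partner would have been without the drug. Cutting, culture or natural asymmetry could shift an occasional pair, but both halves share the handling and solvent, and random allocation means that such shifts would put the treated half ahead as often as behind. Blinding protects against a directional scoring bias.

Here all 16 discordant pairs point the same way, giving a two-sided sign test p of about 0.00003. The four level pairs are unsurprising, because a modest delay can leave both halves within one broad scoring category. One phase corresponds to very roughly 30 minutes, although the phases are unequal in length and a single endpoint will not give a precise period.

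We would conclude that 100 µM XAV939 delays the progress of Lunatic fringe oscillations, typically by about one phase over the two cycles of culture.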